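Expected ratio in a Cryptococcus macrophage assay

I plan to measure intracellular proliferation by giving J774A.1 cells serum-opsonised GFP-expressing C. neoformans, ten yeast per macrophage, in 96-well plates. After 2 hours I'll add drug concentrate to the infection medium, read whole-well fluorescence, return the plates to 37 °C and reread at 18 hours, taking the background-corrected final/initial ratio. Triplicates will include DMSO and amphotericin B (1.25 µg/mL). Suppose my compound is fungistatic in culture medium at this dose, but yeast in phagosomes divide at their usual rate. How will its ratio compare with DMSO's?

Suppose I ended up calling this compound an inhibitor of intracellular growth, with DMSO rising and amphotericin B staying low as expected. What would those controls have missed? Neither tells me where the fluorescent yeast are. Tracing back, I see that the drug goes straight into the infection medium, so uningested yeast are never removed, and the reader counts them along with those in phagosomes.

Could that population be small enough to ignore? At ten yeast per macrophage, uptake in two hours is probably around one or two per cell at most, leaving roughly 80 to 90% outside. Further phagocytosis will capture some, but free yeast also divide in the medium, generally at least as fast as those inside. They would need to be a small minority for the assay to work, and here they are probably the majority.

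As a rough illustration, I take 15 units inside and 85 outside. If the inside population triples and the outside one grows fivefold, DMSO gives (45 + 425)/100, or 4.7. With only outside growth stopped, the compound gives (45 + 85)/100, or 1.3.

I therefore expect the compound's ratio to be well below DMSO's, probably around 1 to 2 and approaching amphotericin B's, although intracellular division is unchanged. To measure that division, I would wash off free yeast before dosing and the first reading, wash again before the last, and confirm by microscopy that the remaining yeast are internal. The two ratios should then be similar.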